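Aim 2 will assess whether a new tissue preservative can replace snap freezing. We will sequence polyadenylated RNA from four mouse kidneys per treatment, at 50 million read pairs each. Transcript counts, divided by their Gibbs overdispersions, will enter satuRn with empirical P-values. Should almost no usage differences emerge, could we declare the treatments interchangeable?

Review: Success here is defined as finding nothing, and any insensitive test will deliver that. The input also comes adjusted for a different statistical model, and such adjustments need not transfer.

At four replicates satuRn may detect very little, so a preservative that distorts isoform proportions could pass. Its top candidates may be less trustworthy after division too, perhaps because transcript shares and gene totals both shift, an explanation nobody has confirmed.

Division helps edgeR, limma and gene-level DEXSeq, but satuRn should receive raw estimates. Make diffSplice the primary test, using edgeR 4.6 or later, with filtering and normalisation after division. It generally offers much more power with false discoveries controlled. Since experience varies between labs, plant the smallest unacceptable usage changes in simulated data, and confirm that your analysis detects them before claiming equivalence.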